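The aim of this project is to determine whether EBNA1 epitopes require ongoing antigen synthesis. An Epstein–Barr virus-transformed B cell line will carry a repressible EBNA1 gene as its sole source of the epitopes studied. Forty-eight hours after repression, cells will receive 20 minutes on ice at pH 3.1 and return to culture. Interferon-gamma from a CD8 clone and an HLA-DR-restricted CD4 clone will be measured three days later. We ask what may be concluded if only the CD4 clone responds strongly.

A quick reading would say that class II complexes withstood the acid while class I complexes did not. In these B cells, the treatment removes T cell-detectable epitopes from both classes, and class II recognition of EBNA1 then recovers substantially without new antigen synthesis. A single late sample would mistake recovery for resistance.

We will therefore collect cells directly after neutralisation and washing, and daily thereafter. A parallel culture will be treated at the moment of repression, and untreated cultures will be sampled throughout. Each sample will be fixed on collection in 1% paraformaldehyde for 10 minutes, quenched in 0.2 M glycine for 10 minutes, and washed. Wells will contain 100,000 targets and 2,000 T cells for 18 hours, with responses kept below saturation.

For each clone, recovery will be calculated as (treated − background)/(untreated − background), with antigen-negative targets supplying the background. We will report raw values too, since untreated display also declines.

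Because recognition alone does not reveal what the acid physically changes, we will make no claim about peptide release. A fall to background followed by a rise will be scored as evidence of supply from existing EBNA1.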